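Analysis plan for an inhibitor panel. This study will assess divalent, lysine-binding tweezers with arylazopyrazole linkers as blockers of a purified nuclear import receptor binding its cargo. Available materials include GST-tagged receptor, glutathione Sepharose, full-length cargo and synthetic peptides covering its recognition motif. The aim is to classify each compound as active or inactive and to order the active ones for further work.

No compound will be classed as inactive from an unchecked pull-down. Most tweezers of this type stick to glutathione Sepharose, making such results uninterpretable. The effect is known from Importin α and Taspase 1 assays and will be checked for our pair. Bait-free beads will receive prey plus solvent or compound at assay concentration. Yellow colour after washing, compound-dependent prey retention or aggregation will exclude that compound's pull-down.

The primary endpoint will be the KD shift by fluorescence anisotropy. Labelled peptide at 50 nM will be preincubated with 20 µM compound before receptor is titrated in, with both concentrations held constant. Intensity will be recorded to track quenching.

We will fit r = r0 + (rmax − r0) × [S − √(S² − 4Fx)]/(2F), where S = F + x + KD, F is total peptide, x is total receptor, and r0 and rmax are the free and saturated anisotropies. Compounds will be ordered by apparent over uninhibited KD after checking saturation and confidence intervals, with unresolved values tied.

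Because peptides may be easier to block, only hits confirmed on full-length cargo without resin will be declared active.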